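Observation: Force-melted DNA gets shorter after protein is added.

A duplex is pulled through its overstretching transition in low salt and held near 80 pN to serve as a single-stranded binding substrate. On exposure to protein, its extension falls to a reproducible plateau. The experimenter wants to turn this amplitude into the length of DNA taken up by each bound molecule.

Hold off on that conversion. The peeled complement usually remains attached, and protein that couples the strands makes them share tension, so both stretch less without compacting. First calculate x(F) − x(F/2), where x is bare single-strand extension per nucleotide and F is your force. At 80 pN, expect about 0.05 nm/nt. A match suggests coupling without proving it, and less could mean partial coupling. Then anchor both beads to one strand, digest the other, and repeat at matching force, buffer and occupancy. Infer conformation only from the shortening that remains.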